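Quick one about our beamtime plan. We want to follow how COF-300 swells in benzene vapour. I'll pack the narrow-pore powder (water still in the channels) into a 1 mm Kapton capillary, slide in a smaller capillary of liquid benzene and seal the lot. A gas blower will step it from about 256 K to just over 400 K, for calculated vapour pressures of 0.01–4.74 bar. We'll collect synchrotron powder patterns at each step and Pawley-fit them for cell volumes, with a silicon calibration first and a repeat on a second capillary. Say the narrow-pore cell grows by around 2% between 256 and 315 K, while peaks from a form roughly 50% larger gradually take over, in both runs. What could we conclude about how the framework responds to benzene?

Let's start with what a Pawley fit gives us: the average cell size, with no indication of what changed it. Our blower changes temperature and benzene pressure together, and the channels already hold water, so we need to imagine the same run with no benzene at all.

Could heating alone give 2%? Over 59 K, that needs a volume expansion coefficient of roughly 340 ppm/K. This would be huge for a rigid solid, but ordinary molecular crystals reach roughly 100–250 ppm/K, and we have a soft, hinged framework. Water also holds COF-300 contracted by several percent relative to its empty form, so loosening or losing some of it on warming would enlarge the cell. Together these effects could plausibly supply the whole 2%. Silicon calibration won't separate them from uptake, and the second capillary will simply repeat them.

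Could they give 50%? That is far beyond thermal expansion or dehydration. A separate set of peaks growing at the expense of the first is what we expect when guests prop the framework open, and benzene is the obvious candidate.

We should also watch the pressure axis. If reservoir and powder share a temperature, the vapour stays near saturation while condensed benzene remains, even though its absolute pressure climbs. The gradual takeover could therefore reflect faster diffusion, water displacement and elapsed time, especially as benzene is frozen below about 279 K.

So we can conclude that benzene exposure converts the hydrated narrow-pore form into a much larger one, with the two coexisting along the way. We can't conclude that the narrow-pore form first swells by taking up benzene, or assign an equilibrium opening pressure. Let's run the same hydrated powder, sealed without benzene, through identical steps and dwell times. Only expansion beyond that blank would point to benzene, and varying its pressure at fixed sample temperature would test this directly.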